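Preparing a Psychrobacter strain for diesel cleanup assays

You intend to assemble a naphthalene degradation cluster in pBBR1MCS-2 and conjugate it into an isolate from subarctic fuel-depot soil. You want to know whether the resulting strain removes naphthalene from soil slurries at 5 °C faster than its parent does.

Possible fault: The mating may yield no transconjugants even with a correct construct. This broad-host-range vector works in strain D2 but fails in some other Psychrobacter. Evidence of failure is thin, and different labs see different outcomes.

Check: Before assembly, conjugate the insert-free vector into your isolate. Include a native-replicon shuttle such as pPS-BR if you stock one. Look for recoverable plasmid in authenticated Psychrobacter colonies, with no growth when either parent is omitted.

Action: Continue with pBBR1MCS-2 if it meets those conditions. Failing that, try the shuttle and keep the antibiotic on.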